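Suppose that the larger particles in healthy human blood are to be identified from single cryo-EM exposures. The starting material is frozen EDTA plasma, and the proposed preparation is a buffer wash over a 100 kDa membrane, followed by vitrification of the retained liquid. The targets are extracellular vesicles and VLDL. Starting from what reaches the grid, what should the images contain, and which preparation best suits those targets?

1. A membrane passes small solutes but holds back lipoproteins, vesicles and large proteins together.

2. An exposure superimposes everything through the ice. Each particle must therefore be recognized against whatever lies above and below it.

3. LDL is smaller than VLDL and so gives less signal. Abundance does not ensure that it stands out.

4. In practice, ultrafiltered human plasma shows a highly granular background, discernible VLDL and indistinct LDL, a finding supported only by limited inspection of micrographs. Since LDL is detectable in purified mixtures, masking by retained protein is a likely explanation.

5. It follows that graininess with indistinct LDL is insufficient reason to reject such a grid.

6. The targets are large, so separating them from smaller material should help, and size exclusion chromatography does clear the background. It is designed to remove LDL too, which rules out counting LDL afterward.

Accordingly, load 0.5 mL of twice-spun, 800 nm-filtered plasma on a 35 nm qEVoriginal Gen 2 column in DPBS. Allow 2.9 mL to elute, collect four 0.4 mL fractions and vitrify the second.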